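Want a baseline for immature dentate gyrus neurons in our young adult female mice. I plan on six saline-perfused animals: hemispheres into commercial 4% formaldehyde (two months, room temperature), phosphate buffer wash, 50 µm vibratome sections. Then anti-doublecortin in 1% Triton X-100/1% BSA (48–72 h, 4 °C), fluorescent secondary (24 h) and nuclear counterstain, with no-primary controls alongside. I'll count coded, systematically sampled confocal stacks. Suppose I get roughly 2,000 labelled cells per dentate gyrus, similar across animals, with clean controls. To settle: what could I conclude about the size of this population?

Formaldehyde fixes a mouse hemisphere adequately in about a day, and yours will get sixty, at room temperature. At roughly 1.3 M it will not run out, so cross-linking continues throughout. Doublecortin staining is sensitive to this, and you have no retrieval step. Triton and long incubations improve access but do not undo cross-links, so weakly expressing cells and fine processes will disappear first.

For scale, young adult mice commonly have roughly 5,000 to 15,000 positive cells per dentate gyrus, depending strongly on age and strain. Your 2,000 could therefore reflect a severalfold loss, although that comparison cannot supply a correction factor. Similar counts would be expected from equally masked brains, and clean no-primary controls say nothing about missed cells.

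You could conclude only that about 2,000 cells remain detectable after this processing, a lower bound that probably falls well short of the population. For a baseline, fix for about 24 hours in fresh 4% paraformaldehyde at 4 °C, then store in buffer with azide or in cryoprotectant. If two months is unavoidable, fix the opposite hemispheres briefly to measure the loss and test whether antigen retrieval recovers it.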